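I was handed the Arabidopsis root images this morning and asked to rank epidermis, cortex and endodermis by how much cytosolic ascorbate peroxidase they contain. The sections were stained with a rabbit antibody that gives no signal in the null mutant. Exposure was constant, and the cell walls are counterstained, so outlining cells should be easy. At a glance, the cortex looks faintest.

The mutant tells me the signal is the right protein, but I still don't know whether every layer displays it equally well. If fixation hides the epitope in cortex, every root will give me the same wrong order. I'll co-stain several plants with an antibody from another host against a different region, then rank the layers separately with each, using identical outlines. I'll believe cortex is lowest if both say so and their disagreement is small beside the gap. Until then, I'll write only that cortex is "less intensely labeled with this rabbit antibody."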